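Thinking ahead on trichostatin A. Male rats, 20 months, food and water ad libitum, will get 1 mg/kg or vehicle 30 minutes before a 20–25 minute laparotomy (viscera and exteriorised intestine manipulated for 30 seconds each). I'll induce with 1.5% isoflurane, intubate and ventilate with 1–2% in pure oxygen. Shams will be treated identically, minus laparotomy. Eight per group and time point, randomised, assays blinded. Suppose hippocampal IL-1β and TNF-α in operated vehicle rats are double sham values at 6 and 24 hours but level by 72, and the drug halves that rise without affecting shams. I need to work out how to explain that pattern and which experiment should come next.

If this pattern ended up misleading you despite clean shams, the cause would have to be something that accompanies an open abdomen but not anaesthesia alone. I would first consider low oxygen, carbon dioxide retention or low glucose. To double hippocampal cytokines for a day, these would probably need to be substantial and largely confined to operated rats. Your animals are fed, ventilated on pure oxygen and open for only 20–25 minutes. Hypoxaemia is therefore unlikely, surgery tends to raise glucose, and any ventilation error should be largely shared by shams. Extra heat loss through the incision should also be small with ordinary warming.

The other thing your controls can't see is where the drug acts. Given systemically, trichostatin A could quieten macrophages in the wound and gut, so that a weaker signal reaches the brain. That is quite plausible. It would leave your result intact, but you couldn't yet claim a direct action on microglia.

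I would explain the pattern as transient hippocampal inflammation caused by surgical trauma, resolving by 72 hours, with the drug reducing it from twice to about 1.5 times sham. Unchanged shams suggest that it limits the induced response without lowering baseline production. Because the drug is cleared quickly, the benefit at 24 hours probably reflects blunting of the initial trigger, plausibly through altered acetylation and NF-κB-dependent transcription.

Next, I would locate that action. Compare systemic dosing with a small intracerebroventricular dose, each with matched vehicle and sham groups. At 6 and 24 hours, measure cytokines in plasma and saline-perfused hippocampus along with microglial activation, and check histone acetylation in brain and spleen at an earlier point. Central dosing that lowers hippocampal cytokines without changing plasma would support a brain target. Protection only with systemic dosing, despite increased brain acetylation after central dosing, would point to the periphery.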